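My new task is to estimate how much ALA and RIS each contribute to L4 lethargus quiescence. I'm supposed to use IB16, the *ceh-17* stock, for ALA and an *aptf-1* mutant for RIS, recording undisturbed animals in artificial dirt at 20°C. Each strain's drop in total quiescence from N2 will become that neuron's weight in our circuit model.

That could give ALA a false weight of zero. The *ceh-17(np1)* mutation does lower quiescence, but the rest of IB16's genome obscures the drop. I'll genotype everything for *fln-2(ot611)*, remembering that this passenger in IB16 is only a suspect. I'll also plot sleep bout length against the preceding motion bout, since the wild-type upward trend is undetectable in *np1* on either background. The weights must wait until both mutants are outcrossed to our control and free of *ot611*. I'll fit the model to those totals.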